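Setting a sample aside does not stop its components from reacting, and the longer it sits, the less it represents the moment of collection. That is the thread in today's reading.

Platelets in citrate tubes clump while they turn on a mixer. After three hours the count can be down by nearly a third, enough to make healthy blood look abnormal. The analyser is looking for the starting form, single platelets, so it reads low.

SpyCatcher and SpyTag show the other side. These protein partners link permanently, and can apparently go on linking in storage after being boiled in detergent, possibly because SpyCatcher refolds. The gel is used to measure the product, so it reads high.

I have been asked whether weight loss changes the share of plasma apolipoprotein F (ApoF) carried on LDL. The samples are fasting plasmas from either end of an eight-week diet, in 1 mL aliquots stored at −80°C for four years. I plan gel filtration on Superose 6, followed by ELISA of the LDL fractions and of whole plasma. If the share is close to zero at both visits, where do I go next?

LDL-bound ApoF is my starting form, like the single platelets, so I should expect an underestimate. It does dissociate during frozen storage, and four years is ample to hide an effect of dieting. The gel example tells me that a product should be accumulating too. Both of those problems are avoided by prompt analysis, which is no longer open to me, so I need to measure that product.

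No analogy could tell me its size, but released ApoF is known to elute around 96 kDa. The HDL-associated pool at 470 kDa appears to hold steady, so I will keep it out of my numerator. I will assay every fraction from before LDL through to beyond albumin, and check that the three peaks account for whole-plasma ApoF to within about 10%. Then I will add the LDL and 96 kDa peaks, divide by total ApoF, and compare the group's reconstructed shares between visits.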